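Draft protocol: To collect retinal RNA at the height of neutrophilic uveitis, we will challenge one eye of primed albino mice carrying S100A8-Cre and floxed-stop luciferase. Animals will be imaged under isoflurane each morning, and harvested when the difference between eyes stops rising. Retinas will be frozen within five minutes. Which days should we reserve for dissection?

The schedule hangs on seeing a small source against an animal that can also emit light. When background rivals the source, the apparent peak may be just a fluctuation.

With S100A8-Cre, even an infiltrate of nearly 80% neutrophils yields no reliable live difference, perhaps because skin glow conceals it. You could harvest on arbitrary days and label the RNA as peak disease. Choose the driver for its contrast in living mice, then book the bench.

1. Use LysM-Cre, which limited evidence favours despite its broader myeloid labelling.
2. Pilot it daily, giving luciferin ten minutes before imaging and covering the ears and snout.
3. Allow for changing background by dividing the difference between eyes by that morning's head fur flux.
4. Check that this score exceeds baseline and sham values and follows flow cytometry.
5. Provisionally reserve days 2 and 3, expecting a day 2 peak, and fix the dates from the pilot.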